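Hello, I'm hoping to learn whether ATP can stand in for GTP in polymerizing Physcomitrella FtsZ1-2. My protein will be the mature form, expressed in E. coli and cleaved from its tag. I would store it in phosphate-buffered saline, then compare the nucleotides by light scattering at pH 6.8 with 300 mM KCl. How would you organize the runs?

Replace both buffers first. This recombinant protein precipitates at neutral or acidic pH and with extra salt, so aggregates would obscure any nucleotide difference.

Purify and store it in sodium-free 25–50 mM glycine-KOH pH 9.5–10.5, 50–150 mM KCl, 1 mM MgCl₂ and 5% glycerol. Run 7.5 µM protein at 25 °C in 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol. Give parallel cuvettes 2 mM GTP, ATP or GDP, and wait out the lag. Score a nucleotide as effective only when electron microscopy shows filaments behind its signal.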